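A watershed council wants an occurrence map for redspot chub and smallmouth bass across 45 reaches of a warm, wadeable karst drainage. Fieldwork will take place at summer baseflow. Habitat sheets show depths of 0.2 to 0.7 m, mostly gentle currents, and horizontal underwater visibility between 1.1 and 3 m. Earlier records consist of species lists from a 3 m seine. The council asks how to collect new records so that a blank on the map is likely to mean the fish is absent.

A positive record requires two events. The species occupies the reach, with probability ψ, and a visit detects it, with probability p. After k independent visits,

P(no record) = (1 − ψ) + ψ(1 − p)^k.

A blank is trustworthy only when the second term is small relative to the first. For illustration, two visits miss 56% of occupied reaches at p = 0.25, but 12% at p = 0.65. Whatever raises p therefore matters greatly.

Here the main lever is the method. Snorkeling often detects open-water minnows and bass two to three times as frequently as a small seine, perhaps because they dodge nets while staying visible, though that explanation is untested. Switching to the seine in hazy reaches seems natural, but its detection also declines with clarity, and snorkeling can still lead near 1 m. Fast current hurts both, while depth up to about 0.4 m helps only snorkeling. The procedure follows.

1. Measure horizontal visibility, and snorkel wherever it exceeds 1 m and the targets can be identified underwater. Use capture where water is murkier or too shallow, or specimens are needed.
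2. In good daylight, cover all wadeable habitat along 100 to 200 m, moving upstream at about 2 m per minute. Use one or two observers in lanes according to width. Walk and scan where a mask cannot be submerged.
3. Visit at least twice so that p is estimable, recording clarity, depth, velocity and temperature.
4. Use both methods at some reaches, especially for untested species. Snorkel first, since hauling disturbs the habitat.
5. Fit an occupancy model with logit(p) depending on method × (species + clarity + depth + depth²) + velocity + temperature.
6. Calculate (1 − p)^k with uncertainty intervals, adding visits or another method where it stays high.

Support comes from few species, may not extend to cryptic bottom dwellers, and says nothing about larger seines or electrofishing.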